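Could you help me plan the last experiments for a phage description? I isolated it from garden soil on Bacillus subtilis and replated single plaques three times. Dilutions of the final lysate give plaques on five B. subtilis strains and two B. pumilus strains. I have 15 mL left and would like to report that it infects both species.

First establish that one phage makes all those plaques. Two unrelated phages can survive three replatings together, and one for each species could give your result. Use the remaining lysate, since that is what you assayed.

1. Sequence it and assemble de novo. Inspect every well-covered contig, check reads across doubtful joins, and look for mixed bases that could indicate close relatives.
2. Measure capsids and whole tails on many intact particles by electron microscopy. Plot the sizes before averaging, and do not count contracted sheaths as another type.
3. If you find two genomes and two particle types, compare the ratio of tail lengths with the ratio of tape measure gene lengths. Agreement gives a provisional pairing, but only if the tails differ well beyond your scatter.
4. Run genome-specific PCR on plaques from all seven strains, including uninfected lawn controls, and confirm the hosts' identities.

If the stock is mixed, try separating it on the two species, then verify and retest each isolate. One genome, one particle type and matching plaques would support your claim, although a rare contaminant could still be missed.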